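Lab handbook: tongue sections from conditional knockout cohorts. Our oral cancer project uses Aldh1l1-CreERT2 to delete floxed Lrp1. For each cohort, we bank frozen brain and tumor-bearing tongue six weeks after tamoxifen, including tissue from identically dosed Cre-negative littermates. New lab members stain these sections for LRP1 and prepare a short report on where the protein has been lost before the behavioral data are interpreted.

1. Expect weaker Schwann cell staining in Cre-positive tongues. This "astrocyte" driver can reach tongue nerves, which disqualifies them as undeleted controls.
2. Check Aldh1l1 and S100 overlap, adding a Cre reporter when available, because existing support involves just one floxed protein.
3. Draw regions on the S100 channel so that LRP1-depleted bundles still count.
4. Compare background-corrected mouse averages against the Cre-negative littermates, whose gene remains intact. Partial loss is plausible because other cells also make LRP1.
5. If intensities match, test brain induction and nerve recombination, since protein can outlast its gene.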